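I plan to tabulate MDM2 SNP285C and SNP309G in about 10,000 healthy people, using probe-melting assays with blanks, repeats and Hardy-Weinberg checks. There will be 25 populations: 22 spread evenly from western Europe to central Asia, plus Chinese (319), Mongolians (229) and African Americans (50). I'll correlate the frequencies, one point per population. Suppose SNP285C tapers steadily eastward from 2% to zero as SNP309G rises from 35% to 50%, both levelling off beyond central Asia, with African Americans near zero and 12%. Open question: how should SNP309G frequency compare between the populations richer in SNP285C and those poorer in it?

Across the 22 populations from western Europe to central Asia, SNP285C falls as SNP309G rises, so the relationship is inverse. The three ancestrally distant groups could have manufactured it only if those 22 showed no trend themselves, and here they carry the whole gradient. The Chinese and Mongolian points simply sit at its eastern end, near zero and 50%.

African Americans are the one real outlier, and they work against the trend by being low for both alleles. That point will weaken a Pearson coefficient considerably and a rank correlation less, so I'll report the Eurasian coefficient alongside the overall one. Removing all three groups would leave a clear negative correlation.

SNP285C occurs on the SNP309G haplotype, but at 2% or less it accounts for too few G chromosomes to dictate their total frequency. The relationship reflects two opposing geographical gradients.

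Populations richer in SNP285C should therefore have less SNP309G, about 35% in western Europe, against about 50% in the Asian populations that lack SNP285C, with African Americans the exception.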